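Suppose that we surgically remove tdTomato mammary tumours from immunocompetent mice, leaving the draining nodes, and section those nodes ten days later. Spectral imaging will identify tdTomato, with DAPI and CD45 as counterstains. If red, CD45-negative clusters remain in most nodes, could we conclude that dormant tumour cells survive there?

Spectral identification disposes of the usual objection, autofluorescence. What remains is that survival is being inferred from a durable tag, and tags can outlast their carriers in any tissue that stores them. In PET cell tracking, radioactive metal from dead cells settles in bone and is mistaken for cells residing there.

The excised tumour has likewise had time to supply the node with protein, so these clusters could overstate residual disease, or suggest it where none exists.

In immunocompetent mice, tdTomato accumulates on follicular dendritic cells whether or not the tumour has spread, and their CD45-negative networks resemble deposits. How long it stays after surgery needs checking. Stain for CD21/35 and IgD, exclude signal following the follicular networks, and sample throughout the node for intact, nucleated cells filled with reporter. Only these are candidates for dormancy. Operate at matched primary tumour sizes so that the nodes can be fairly compared.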